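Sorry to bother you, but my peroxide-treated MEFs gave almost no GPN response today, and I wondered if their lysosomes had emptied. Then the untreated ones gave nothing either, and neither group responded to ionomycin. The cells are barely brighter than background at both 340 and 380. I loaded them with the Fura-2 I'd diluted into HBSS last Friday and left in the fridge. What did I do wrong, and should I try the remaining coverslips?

The likeliest problem is the stored Fura-2. The AM ester hydrolyses in aqueous buffer and then cannot enter cells, so it needs diluting just before use. Dim cells with no ionomycin response indicate failed loading, and today's result says nothing about their lysosomes.

The remaining coverslips are worth trying with fresh dye, even if they have already seen the old solution. Test one untreated coverslip first.

1. Dilute a fresh or properly frozen 1 mM DMSO stock to 2 to 5 µM in serum-free HBSS with 0.02% Pluronic F-127.
2. Load for 30 to 45 minutes at room temperature in the dark, wash, and allow 20 minutes for de-esterification.
3. Check that the cells are clearly brighter than background at both wavelengths.
4. Add 2 to 5 µM ionomycin in calcium-containing buffer. The 340 signal should rise as the 380 signal falls.

If that works, run the rest, provided the peroxide-treated cells are still at your intended time point. Otherwise, treat a new set.

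If the cells remain dim, open a new dye vial and check the lamp, Fura filter set and objective's UV transmission. If they start bright but fade, add 1 to 2.5 mM probenecid to limit dye export.

For next time, keep single-use DMSO aliquots dry and dark at −20 °C, and use diluted dye within an hour or two.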